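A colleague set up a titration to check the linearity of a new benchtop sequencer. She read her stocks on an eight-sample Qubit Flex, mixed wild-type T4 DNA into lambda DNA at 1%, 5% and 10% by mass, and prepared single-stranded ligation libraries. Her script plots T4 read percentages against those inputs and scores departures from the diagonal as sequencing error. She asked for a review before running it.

The horizontal axis needs fixing. Qubit dye appears to underestimate T4's glucosylated, hydroxymethylated DNA threefold, whichever model reads it. Ligation largely avoids the drastic loss caused by multiple displacement amplification, so even an accurate sequencer should return roughly two to three and a half times these inputs. Replace each nominal fraction p with kp/(kp + 1 − p). Taking k = 3 gives about 3%, 14% and 25%. That default has little replication behind it, so measure k on clean stocks as T4's absorbance-to-Qubit ratio divided by lambda's.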